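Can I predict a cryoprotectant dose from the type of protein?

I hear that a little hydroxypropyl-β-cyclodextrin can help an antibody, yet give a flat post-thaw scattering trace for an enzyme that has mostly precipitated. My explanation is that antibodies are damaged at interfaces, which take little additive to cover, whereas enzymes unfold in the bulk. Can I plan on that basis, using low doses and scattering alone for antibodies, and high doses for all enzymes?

The contrast is real, but its cause is unknown, so your explanation cannot set the doses. About 0.34 mM of this cyclodextrin can reduce an antibody's particles and soluble aggregates, whereas dilute bovine liver glutamate dehydrogenase frozen in phosphate needs 75 mM. The formulations and assays differ along with the proteins, so you cannot even attribute the gap to protein class.

What is clear is why that enzyme's trace misleads at 1 mM. Micron-sized aggregates are already present, dominate the signal and no longer grow. Flatness alone therefore cannot establish recovery. Nor is a high dose automatically harmless, since with another enzyme it can reduce loss while enlarging the aggregates.

For each protein, freeze a series running from no additive through submillimolar levels to 100 mM or so, including whichever dose flattens the trace. Thaw, spin and read each supernatant at 280 nm. Divide by the reading for a matched, never-frozen sample and subtract from one to get the fraction precipitated. Take the lowest dose that prevents precipitation, and confirm the recovered protein's size and activity.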